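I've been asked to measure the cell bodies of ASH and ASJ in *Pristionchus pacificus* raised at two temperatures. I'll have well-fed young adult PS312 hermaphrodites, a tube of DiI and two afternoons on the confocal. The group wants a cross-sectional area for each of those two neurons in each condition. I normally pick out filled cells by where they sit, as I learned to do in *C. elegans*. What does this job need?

I should stain with DiI and identify both neurons by position, just as I normally would.

Borrowing names by position goes wrong in this species when the targets are in the dorsal trio. That row looks like ASK, ADL and ASI, but its rear cell carries the ADL-like axon, and the likely order is ADF, ASK and ADL. My list contains only ASH and ASJ. They are the other two filled pairs, and their position and filling agree with their anatomy, so the ordinary stain gives me what I need.

Here is the order of work.

1. I'll collect young adults from each temperature in separate tubes and wash them once in M9.
2. I'll incubate each batch in 300 µl of M9 containing DiI at 1:150, or 6.7 µM, for two hours at about 23°C.
3. I'll wash twice with 800 µl of M9, then let the worms crawl on OP50-seeded NGM for about 30 minutes.
4. I'll immobilize and mount them, choose animals lying on their sides, and take stacks through the head with the same settings for both groups.
5. On each side, I'll find the two filled cells below the dorsal row. The one farther back and more ventral is ASJ, and the other is ASH.
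6. With the file names coded to hide the rearing temperature, I'll outline each cell body in the plane where it is largest.
7. I'll average left and right for each neuron, so that every worm contributes one ASH value and one ASJ value to the comparison.

The spreadsheet columns will read AM1 (ASH) and AM8 (ASJ), so that people using either naming system can follow them. I'll put worms from both temperatures into each confocal session and start staining three hours before my slot.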